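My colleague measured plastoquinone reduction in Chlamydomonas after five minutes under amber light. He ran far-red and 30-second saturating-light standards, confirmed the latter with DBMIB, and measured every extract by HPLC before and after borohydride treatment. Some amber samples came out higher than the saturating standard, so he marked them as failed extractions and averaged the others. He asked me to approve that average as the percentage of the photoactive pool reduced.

Restore those samples, because excluding them biases the mean downward. Even with DBMIB agreement, a brief standard saturates only readily accessible plastoquinone, around half the total. Minutes of moderate illumination can reduce around two-thirds. Exchange with storage pools is suspected, though unproven, and a time course would show whether reduction builds gradually.

Lead with F, the untreated plastoquinol signal divided by the borohydride-treated signal. Follow with the oxidized and reduced standards and 100 × (F − F_ox)/(F_red − F_ox). Label that an index which can exceed 100%, rather than a literal thylakoid percentage.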